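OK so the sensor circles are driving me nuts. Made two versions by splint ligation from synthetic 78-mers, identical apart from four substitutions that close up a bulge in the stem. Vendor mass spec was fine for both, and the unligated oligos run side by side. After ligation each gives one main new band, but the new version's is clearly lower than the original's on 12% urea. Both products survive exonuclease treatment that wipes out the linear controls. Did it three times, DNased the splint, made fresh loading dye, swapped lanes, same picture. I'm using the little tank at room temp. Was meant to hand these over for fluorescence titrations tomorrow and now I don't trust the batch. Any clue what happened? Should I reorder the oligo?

Don't reorder. Both are probably good circles that differ in shape. Circularisation stabilises stems enough to survive urea in a cool gel, and closing the bulge would make yours more compact and faster.

To check, heat both in 95% formamide with EDTA at 95 °C for two minutes and load onto a prerun gel held at 50 to 55 °C, borrowing a tank if necessary. The gap should shrink or vanish.

If it persists, the stem may still be folded, or the slower product could be a dimeric circle, which also resists exonuclease. Nick each gently: a monomer gives a linear 78-mer and smaller fragments, while a dimer also gives a 156-mer.

If the bands converge, hand them over tomorrow, and have both refolded identically in titration buffer.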